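Dear colleague,

It is easy to take the top score in a neural clustering analysis as the number of things the neurons encode. Yet that number tends to be low, probably because responses to similar variables fuse into one cluster, and because the scoring discourages extra variables.

A more physical case is a Candida mutant whose cells fail to part in rich broth. A cell counter logs each bunch as one unusually bright cell. Growth on a particular poor agar separates them, though nobody knows why. In both cases, the reported individuals may be groups.

Now to your proposal.

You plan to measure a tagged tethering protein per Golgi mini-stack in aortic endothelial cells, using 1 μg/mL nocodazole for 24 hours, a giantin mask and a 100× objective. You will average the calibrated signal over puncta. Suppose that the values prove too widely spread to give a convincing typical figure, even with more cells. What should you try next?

Your average presumes that all the objects contain equally many units. Mixing singles with groups widens the spread and lifts the mean, and more sampling cures neither. Your puncta could be the fused clusters or yeast bunches, making stacks seem both richer and more variable than they are.

Roughly half the objects in treated endothelial cells can persist as dimers, putting the mean about 50% too high. The evidence across labs is mixed, so look for them yourself. Unlike the yeast worker, you have no dependable recipe for separation, and a median could land in either population or between them.

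Deconvolve your images and plot intensity against length. Dimers should lie near 1.2 μm, with twice the signal of singles near 0.6 μm. Confirm some by electron microscopy. Then round each length to a whole number of single-stack lengths, at least one, and divide each cell's summed molecules by its summed stacks.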